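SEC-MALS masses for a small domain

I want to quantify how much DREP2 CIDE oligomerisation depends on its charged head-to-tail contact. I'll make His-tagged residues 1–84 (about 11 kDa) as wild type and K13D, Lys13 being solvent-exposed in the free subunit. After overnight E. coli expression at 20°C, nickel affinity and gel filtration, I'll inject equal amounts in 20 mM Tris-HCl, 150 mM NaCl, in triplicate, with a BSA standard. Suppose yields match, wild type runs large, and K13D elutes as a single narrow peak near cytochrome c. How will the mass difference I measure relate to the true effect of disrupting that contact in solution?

A charge reversal could abolish oligomers by spoiling the fold, which would exaggerate the contact's importance. Here that is unlikely. Lys13 is solvent-exposed, so replacing it should leave the core intact, and the mutant gives a normal yield and one narrow peak near cytochrome c (12.4 kDa), as expected for a compact 11 kDa monomer. An unfolded chain would elute appreciably earlier, while misfolded protein would tend to aggregate, smear or be recovered poorly.

MALS determines mass independently of shape and elution position, so an elongated wild-type assembly will also be weighed correctly. Expect about 11 kDa for K13D and a substantially higher mass for wild type, whose weight-average mass divided by the subunit mass gives its average oligomer size.

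The measured difference should therefore faithfully reflect the effect of disrupting that contact in your buffer, at the concentrations passing through the detector. Report both masses with their peak concentrations, and read the shift to monomer as showing that oligomerisation depends strongly on the head-to-tail interface.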